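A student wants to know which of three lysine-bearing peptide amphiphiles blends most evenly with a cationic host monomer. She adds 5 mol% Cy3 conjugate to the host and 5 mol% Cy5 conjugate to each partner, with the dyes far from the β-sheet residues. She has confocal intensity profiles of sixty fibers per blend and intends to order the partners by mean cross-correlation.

She should also image every blend with the dyes reversed, and take her ranking from unlabeled samples.

**1. Why is consistent labeling insufficient?**

Each monomer may respond differently to each dye. Even sparse, remote labels can change the correlation's mean and distribution, and additional fibers cannot remove that bias.

**2. How should she read the six image sets?**

She should keep their distributions separate, since averaging need not cancel the bias. If reversal reorders the partners, or moves a mean about as much as the blends differ, imaging cannot rank them.

**3. What can rank them?**

She should titrate unlabeled samples with base until circular dichroism near 220 nm plateaus, then calculate θmix − [xθhost + (1 − x)θpartner] across host fractions x at constant total concentration. Deviations beyond replicate error suggest mixing. She should also dilute equimolar and pure fibers 100-fold into D2O, confirm that they persist, and follow each monomer's deuteration by mass spectrometry. Well-mixed monomers approach similar kinetics. Agreement between these measurements supports a qualitative order.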